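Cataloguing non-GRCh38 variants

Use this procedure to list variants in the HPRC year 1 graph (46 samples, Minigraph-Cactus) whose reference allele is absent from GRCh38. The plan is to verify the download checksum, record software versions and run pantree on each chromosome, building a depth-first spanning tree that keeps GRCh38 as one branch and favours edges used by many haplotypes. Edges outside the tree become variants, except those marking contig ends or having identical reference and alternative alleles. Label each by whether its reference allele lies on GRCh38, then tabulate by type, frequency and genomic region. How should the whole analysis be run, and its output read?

Your variants pass from assemblies through alignment into graph edges, so the first concern is whether alignment manufactures them. In tandem repeats and segmental duplications, another build could certainly place or split them differently. To undermine the catalogue, though, most would have to reflect no underlying sequence difference. These are accurate assemblies, and insertions absent from GRCh38 accumulate mutations like any other sequence. I would expect a rebuild to shift counts and individual repeat records while preserving the class.

Some sequence also gets left behind. Minigraph-Cactus clips long unaligned stretches, particularly centromeric satellites, so low counts there reflect poor coverage. That limits completeness without invalidating what remains.

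Finally, the tree decides which allele is the reference. Off GRCh38, your weighting usually selects a common allele, which needn't be ancestral. A haplotype lacking the surrounding insertion carries neither allele, and counting it as reference could badly understate frequency among carriers.

Run the analysis as planned. Verify the checksum, record the graph release, clipping and software versions, and use the GRCh38-based GFA with haplotype walks, avoiding the frequency-filtered version. Check sample names, since the 46 should comprise 44 diploid individuals plus GRCh38 and CHM13. Run pantree per chromosome, confirm that GRCh38 remains one branch, and reconcile non-tree edges with retained variants plus your two excluded classes. Label reference alleles by their tree paths, using flanking nodes for empty alleles. Tabulate type, allele count, informative haplotypes and region, locating off-reference variants by where their branch leaves GRCh38 and separating repeats from unique sequence.

Expect a minority of variants to be non-GRCh38, concentrated in insertions, duplications and repeats. Read each as a difference from the tree's reference on a path GRCh38 does not follow in this graph, although similar sequence may occur elsewhere in GRCh38.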